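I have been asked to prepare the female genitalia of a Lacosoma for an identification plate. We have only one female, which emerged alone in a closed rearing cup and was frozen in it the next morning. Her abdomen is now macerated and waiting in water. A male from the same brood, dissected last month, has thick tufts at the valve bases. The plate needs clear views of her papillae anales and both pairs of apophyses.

Could I lose anything by extending her? Female mimallonids can carry loose setae, apparently received during mating, in pouches beside the papillae anales, and extension can expel most of them. With a wild female, I would photograph the terminalia retracted and save any contents for comparison with the male.

This one spent her whole adult life alone in a cup, however, so no male could have left anything in her. I will clean and extend the segments as usual, stain lightly and take the photographs for the plate.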